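Injecting the signalling protein LIF is meant to restore embryo implantation in mice lacking adequate uterine glands. If their progesterone response is also weak, the uterus becomes ready late. Injection on the standard day then fails, although it works a day later. A timetable drawn from faster cases can thus make a capable system appear incapable.

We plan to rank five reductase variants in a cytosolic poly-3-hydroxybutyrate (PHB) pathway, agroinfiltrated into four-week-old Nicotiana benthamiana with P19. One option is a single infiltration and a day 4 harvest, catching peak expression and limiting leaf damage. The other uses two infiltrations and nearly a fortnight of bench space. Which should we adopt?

The first option judges a product by expression's clock, risking the same confusion of delay with failure. Peak expression is our standard day, and polymer is our unready uterus, so all five variants could appear dead. For leaves, though, the remedy extends the run instead of postponing the first treatment.

Adopt the second. Cytosolic PHB can be undetectable on days 3–5, probably because it accumulates gradually.

1. Infiltrate about ten replicates per variant, plus pathway-free controls, and mark the areas.
2. Repeat on the same areas on day 5 with fresh cultures.
3. Record damage and harvest on day 13.
4. Rank by GC-MS only if the reference construct exceeds the controls and quantification limit.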